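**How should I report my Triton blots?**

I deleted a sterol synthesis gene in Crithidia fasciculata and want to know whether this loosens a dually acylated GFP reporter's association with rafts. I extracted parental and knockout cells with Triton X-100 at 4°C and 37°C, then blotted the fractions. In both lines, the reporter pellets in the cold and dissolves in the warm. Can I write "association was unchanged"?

**Best answer:** Not yet. Cold can keep even loosely held protein insoluble, and 37°C releases even tightly held protein, so very different strains can give matching blots. You need an intermediate temperature, where normal association holds but weakened association fails.

Try 20°C first. Evidence for that value is thin, so test several temperatures on parental cells and fix the one where the reporter just starts dissolving.

At all three temperatures, incubate washed mid-log cells (10⁷/mL) for 10 minutes in 150 µL of pre-equilibrated 1% Triton/PBS, using a controlled block. Spin at 1,000 × g for 5 minutes and resuspend the pellet in 150 µL. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature. Blot equal volumes, then compare intermediate-temperature pellet/soluble ratios by Welch's t-test, with at least three biological replicates. Cytosolic GFP controls should stay soluble.

A lower knockout ratio only at the middle temperature means weakened association, though detergent resistance is just a proxy for rafts.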